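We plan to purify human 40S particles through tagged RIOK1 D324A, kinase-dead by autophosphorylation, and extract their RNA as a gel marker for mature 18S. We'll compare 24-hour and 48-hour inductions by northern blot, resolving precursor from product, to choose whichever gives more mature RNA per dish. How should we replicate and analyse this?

A nominally dead enzyme can keep enough activity to drive a step that happens only once. Yours probably does split ATP, since it appears to hold ADP and a phospho-aspartate on finished subunits. That misleads people when they take maturation as proof that catalysis isn't needed.

Your decision, though, rests only on how much mature RNA you recover. It makes the same marker whether or not ATP was split along the way, so go ahead with the usual comparison.

Grow three independent batches, dividing each between the two induction times. Load equal fractions of each preparation, keep the signal in the linear range, and compare the mature bands within batches. If yields are similar, take the shorter induction.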